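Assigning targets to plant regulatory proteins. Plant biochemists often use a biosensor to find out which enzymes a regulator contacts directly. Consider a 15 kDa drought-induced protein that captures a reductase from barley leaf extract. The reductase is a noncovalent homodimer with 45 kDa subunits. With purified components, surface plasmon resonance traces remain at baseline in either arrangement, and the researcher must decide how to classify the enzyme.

Exchanging ligand and analyte does not change a protein's assembly state. If the regulator recognizes the surface where subunits meet, it can capture free subunits in an extract yet miss the purified dimer in both arrangements. Classification therefore requires a test of the monomer.

Attach the reductase by gentle, low-density amine coupling and note the response. Expose it to 10 mM glycine for 30–60 seconds, using the mildest effective pH between 3 and 2, and return to running buffer. The essential observation is that the immobilized signal settles at half its starting value. A smaller loss may reflect incomplete separation, double tethering or dissociation during coupling, and makes a negative inconclusive.

Next, inject the regulator at 0.05–25 µM. For one site per subunit, Rmax equals the remaining response multiplied by bait mass over subunit mass, here 15/45. Accept concentration-dependent binding only if unrelated analytes and an unrelated acid-treated surface give none. Reject the target if verified monomers also fail.

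How often partners hide this way is unknown. The approach cannot be used with covalently joined or irreversibly unfolding subunits.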